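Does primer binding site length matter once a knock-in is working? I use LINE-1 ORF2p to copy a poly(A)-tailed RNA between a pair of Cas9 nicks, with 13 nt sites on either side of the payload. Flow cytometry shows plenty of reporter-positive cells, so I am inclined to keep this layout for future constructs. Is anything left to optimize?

Positive cells arise whenever a working payload gets copied in, even if copying starts in the wrong place. ORF2p is drawn to poly(A) and accepts mispaired primers, so first-strand synthesis apparently often begins on the tail. With 13 nt, that junction may be only half clean while the other tops 95%. Try about 30 nt on both sides, which can bring it to around 80% with little change in yield, whereas 50 nt can cost yield. This is not widely tested, so sequence each junction and compare their indel-free fractions.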